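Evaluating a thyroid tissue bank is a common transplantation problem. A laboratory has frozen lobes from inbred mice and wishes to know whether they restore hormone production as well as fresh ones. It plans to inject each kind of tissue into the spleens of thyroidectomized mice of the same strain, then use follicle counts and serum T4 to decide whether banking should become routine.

A hurried comparison could blame the freezer for losses caused by the scissors. Thyroid minced to 0.2 mm tends to disappear from the spleen even when fresh. Fine mincing is meant to protect the center from hypoxia, but this site reconnects grafts in about two days, and the extra cuts probably destroy more follicles and capillaries than they save.

Prepare both groups as pieces of about 0.7 mm. Give each mouse 1.5 mg in 75–100 µL of 0.75% hyaluronic acid through a 20G needle. The tissue yields to the slightly smaller bore and needs no further trimming. Should pilot animals bleed, move both groups to 0.5 mm and 23G.

Because this size advice has modest support and an uneven record across laboratories, first confirm that fresh grafts show intact follicles and restore T4 by about four weeks. Only then judge storage. Frozen tissue can start slowly and catch up, so follow both groups for around four months before deciding on the bank.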